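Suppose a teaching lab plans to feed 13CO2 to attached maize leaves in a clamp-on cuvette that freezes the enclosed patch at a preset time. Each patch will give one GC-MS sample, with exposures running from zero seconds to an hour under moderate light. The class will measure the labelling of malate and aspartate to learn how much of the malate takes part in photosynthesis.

**Why not use the final labelled percentage?**

That plateau also counts slowly labelled malate and can exceed twice the early estimate, making it an upper bound.

**What should the class calculate?**

Regress percent unlabelled malate on percent unlabelled aspartate, using only patches exposed for 0–20 s. Assuming active malate labels as quickly as aspartate, the active percentage is 100 minus the intercept.

**Will the answers necessarily disagree?**

No. Labs get differing results, so compare both on these patches. Report the regression value, with any higher plateau as its ceiling.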